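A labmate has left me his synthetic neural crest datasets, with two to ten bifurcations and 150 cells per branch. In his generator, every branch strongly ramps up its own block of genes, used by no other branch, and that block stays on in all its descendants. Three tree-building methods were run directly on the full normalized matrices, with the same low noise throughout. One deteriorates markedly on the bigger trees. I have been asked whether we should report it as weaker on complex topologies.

The question is whether the bigger datasets still have the shape their labels claim. They can lose it when a simulator picks each branch's direction without regard to earlier ones, as Splatter's paths mode does. Distant parts of the tree then drift together, and some methods suffer disproportionately.

His construction excludes that. Each branch moves along its own genes while retaining its ancestors' changes, so travelling farther through the tree always adds expression distance. The methods also saw the full matrices, so no projection squeezed branches together. With noise and cells per branch fixed, I can take the decline at face value.

I will do the standard scoring, using normalized mutual information for branch assignment. For ordering along the longest true trajectory, I will use gamma, which is concordant minus discordant cell pairs, divided by their sum. I will plot both against bifurcation count and report that this method handles larger trees less well under the conditions we simulated.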